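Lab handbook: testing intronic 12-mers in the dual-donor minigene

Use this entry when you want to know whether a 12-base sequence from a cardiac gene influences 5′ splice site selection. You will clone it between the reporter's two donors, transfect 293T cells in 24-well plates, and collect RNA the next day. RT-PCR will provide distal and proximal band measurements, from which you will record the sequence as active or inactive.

1. Include six to nine unrelated control 12-mers. "Neutral" inserts disagree here, and even a published one can inhibit the proximal donor, so using just one can mislabel your sequence.
2. Screen them for exonic enhancers, exonic silencers and all family members of conserved intronic motifs. Most tested motifs of the last kind inhibit the proximal donor.
3. Transfect everything together in triplicate so that conditions match. Calculate distal / (distal + proximal).
4. Exclude and report controls that have both a motif and its predicted shift. The motif is probably responsible, though it could be a bystander. Keep other outliers, since they show how much the baseline varies.
5. Run a t test against the control average at p < 0.01. Also compare the effect with the controls' spread, because controls can themselves test significant.
6. Retest against the control with the greatest distal use. This tougher hurdle can miss weak suppression.

This routine makes disagreement visible, but improved accuracy has not been demonstrated. Enter all three comparisons with your call. If you only need to rank inserts within one experiment, use one shared control, as its offset cancels.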